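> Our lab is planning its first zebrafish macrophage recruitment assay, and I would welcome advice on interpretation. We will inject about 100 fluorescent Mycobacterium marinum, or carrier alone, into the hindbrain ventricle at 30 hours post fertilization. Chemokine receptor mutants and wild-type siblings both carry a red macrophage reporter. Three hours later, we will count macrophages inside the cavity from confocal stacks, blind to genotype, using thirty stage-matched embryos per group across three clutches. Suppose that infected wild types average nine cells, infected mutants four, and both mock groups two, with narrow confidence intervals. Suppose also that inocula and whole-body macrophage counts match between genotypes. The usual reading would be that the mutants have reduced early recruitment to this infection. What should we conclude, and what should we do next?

Taking the numbers first, infection adds seven macrophages above mock in wild types and two in mutants. What could give that gap if recruitment were really normal?

Mutants might have fewer macrophages, or dimmer ones that escape counting, but whole-body counts match using the same reporter. They might have received fewer bacteria, but the inocula match too. Developmental delay matters at 30 hours, when macrophages are still spreading through the head, yet the embryos are stage-matched and the mock counts agree. The injection wound attracts cells as well, but both mock groups received that wound and show no difference. Blind counting across three clutches makes observer bias or one odd family unlikely.

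Could equal numbers arrive and then change inside the cavity? Three hours is too short for division plausibly to turn two cells into nine. From what I know of M. marinum, substantial macrophage killing at this dose generally comes later, so selective death is also a poor explanation. Mutant cells could enter and leave more readily, which a single stack cannot exclude, but recruitment in this assay ordinarily means net accumulation.

The mutants might also crawl more slowly, or start farther from the ventricle, rather than fail to sense a bacterial cue. Those would give the same counts, but they are explanations of why recruitment is reduced. They would only undermine a claim of defective directional sensing or a response specific to mycobacteria, and the proposed reading makes neither claim. Nor does it say whether the cells eventually catch up.

So I would be confident in the usual reading, and I would run the assay as designed. Analyse the difference between genotypes in the increase over mock, accounting for clutch, since that is the comparison the claim rests on. With these results, report reduced early macrophage recruitment to this infection. The natural next experiment is then to film those first three hours with the same reporter, to learn whether mutant cells move slowly, steer poorly or fail to stay.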